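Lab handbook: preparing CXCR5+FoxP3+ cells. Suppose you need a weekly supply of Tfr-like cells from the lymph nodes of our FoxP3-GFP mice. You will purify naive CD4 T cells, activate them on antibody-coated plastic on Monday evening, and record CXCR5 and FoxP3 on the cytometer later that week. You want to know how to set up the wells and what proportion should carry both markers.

Double-positive events arise when naive cells meet TGF-β as they are activated, which induces both markers. The cells' own IL-2 supports FoxP3 without switching CXCR5 off.

1. Make medium with 5 ng/mL TGF-β, anti-IFN-γ and anti-IL-4. Begin at 10 µg/mL per antibody, a conventional dose that may need adjusting.
2. Add no other cytokines. The IL-2 from our Treg protocol suppresses CXCR5, and the IL-6 and IL-21 from our Tfh protocol nearly abolish FoxP3.
3. Plate 4×10⁴ cells in 200 µL of this medium per flat-bottom 96-well, coated with 2 µg/mL each of anti-CD3 and anti-CD28. Waiting until Tuesday evening to add TGF-β sacrifices almost all CXCR5.
4. Scale up with more wells, as only this density is established. Human cells or priming by antigen-presenting cells would need separate validation.
5. Stain on Friday morning, day 3.5, because double-positives are still appearing before then. Gate against a well given no TGF-β, and expect about 40%.
6. CXCR5 fades when TGF-β is withdrawn, so include it whenever you replate.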